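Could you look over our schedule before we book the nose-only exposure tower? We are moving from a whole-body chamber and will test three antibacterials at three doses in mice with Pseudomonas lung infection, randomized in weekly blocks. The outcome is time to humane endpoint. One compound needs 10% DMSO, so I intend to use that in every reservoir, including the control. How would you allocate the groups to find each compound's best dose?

Change the reservoirs first, and keep your two soluble compounds in sterile water at every dose. Equal DMSO does not guarantee an equal effect. With inhaled silver compounds, it appears able to wipe out most high-dose protection and turn the dose response backwards. That evidence is narrow, so build a check into your tower runs.

1. Give the insoluble compound the lowest DMSO percentage that holds its top dose in solution.
2. Include infected water and DMSO shams in every block.
3. Add bridging groups that inhale the soluble compounds in that DMSO vehicle at the bottom and top doses. If ports are limited, keep the top dose.
4. At a fixed day, subtract matching sham survival from each group's survival. Estimate DMSO benefit minus water benefit at each bridged dose, with confidence intervals.
5. Fit a survival model stratified by block, including a dose-by-vehicle term.

Similar shams or a nonsignificant term in small groups cannot exclude an interaction. Unless the intervals rule out a meaningful one, rank compounds only within their own vehicle.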